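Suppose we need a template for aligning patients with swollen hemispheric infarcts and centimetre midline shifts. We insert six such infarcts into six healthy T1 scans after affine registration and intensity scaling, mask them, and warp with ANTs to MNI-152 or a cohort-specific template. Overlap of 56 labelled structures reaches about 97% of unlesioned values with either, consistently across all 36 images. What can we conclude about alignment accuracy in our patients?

Masking a lesion during registration suits focal damage within otherwise normally positioned anatomy. The abnormal voxels are excluded from the similarity measure, and the warp is interpolated across the gap from the surrounding tissue. This relies on structures outside the mask being close enough to their usual positions and shapes for a smooth deformation to match them.

The simulated images have that property by construction. Affine registration and intensity scaling transfer an infarct's appearance, but they do not push the recipient's tissue aside. The midline stays straight, the ventricles stay open and the sulci remain visible. Outside the mask, each image is essentially the same healthy scan used for the unlesioned comparison, so retaining 97% of its overlap is unsurprising. Consistency across 36 combinations cannot help, because all share the same omission.

The patients lack that property. A centimetre of shift is as large as, or larger than, the width of many labelled structures, and swelling also collapses ventricles and effaces sulci well beyond the infarct. ANTs can recover large deformations, but it needs corresponding features to guide it, and here some have vanished while the source of the displacement is masked. Errors of several millimetres near the midline are plausible, as a rough estimate. The tie between templates is equally uninformative, since any advantage of a cohort template in representing displaced anatomy was never tested.

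The result therefore shows that masked registration tolerates missing signal in undeformed brains. It establishes neither accuracy nor template equivalence in these patients, whose alignment will probably be worse, particularly around the ventricles and deep nuclei. The template should be chosen using real patient scans, with manually marked landmarks or structures and errors reported in millimetres against midline shift. Simulations that add realistic swelling through a known deformation would be a useful supplement.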